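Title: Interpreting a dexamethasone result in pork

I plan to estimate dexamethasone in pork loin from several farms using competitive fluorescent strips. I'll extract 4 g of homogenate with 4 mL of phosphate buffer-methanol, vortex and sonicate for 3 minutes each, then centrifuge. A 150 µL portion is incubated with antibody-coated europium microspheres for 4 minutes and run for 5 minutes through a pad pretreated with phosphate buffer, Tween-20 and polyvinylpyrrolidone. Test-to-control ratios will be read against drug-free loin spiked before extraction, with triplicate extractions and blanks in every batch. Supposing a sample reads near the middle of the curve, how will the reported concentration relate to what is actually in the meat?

In a competitive strip, dexamethasone occupies antibody on the microspheres and reduces their capture at the test line. Anything else that weakens binding or alters flow can therefore look like drug. With so little clean-up, your extract will contain protein, some fat and methanol, so it is natural to wonder whether these will distort the result.

They may well shift the signal relative to clean buffer, but your standards are loin taken through the same procedure. They contain essentially the same interfering material and solvent, so those effects are built into the curve. Spiking before extraction also builds in dilution and extraction losses. Dexamethasone in muscle is largely unchanged drug that is not covalently bound, so a spike is a reasonable stand-in for a real residue.

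To cause a substantial error, an unknown would have to behave very differently from the calibration meat. Loin from different farms varies somewhat in fat, water and pH, but it is the same fairly lean muscle. The buffer limits pH differences, centrifugation removes particles, and the Tween-20 and polyvinylpyrrolidone reduce sticking and uneven flow. The test-to-control ratio compensates for part of the remaining variation, while the blanks would reveal a batch-wide shift. The middle of the curve is also where a small signal change causes the least relative error in concentration, and ordinary differences between loins are very unlikely to move a negative sample that far.

The reported concentration should therefore be a good estimate of what is in the meat, with no large systematic bias in either direction. As a rough expectation, allow 10 to 20% uncertainty, with your triplicates showing the actual repeatability. If the standards are expressed in µg per kg of loin, read the result directly from the curve, without applying any further dilution or recovery correction.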